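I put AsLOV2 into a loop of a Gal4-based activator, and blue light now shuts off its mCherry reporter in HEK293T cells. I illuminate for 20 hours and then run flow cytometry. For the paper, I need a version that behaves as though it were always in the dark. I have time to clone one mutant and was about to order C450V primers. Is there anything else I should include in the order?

**Best answer:** Order primers for Q513L instead (full-length phototropin numbering). C450V prevents the flavin adduct, yet over a night of illumination it can still switch tenfold or more in a strong construct. So can the usual lit mimic, I532E/A536E. Q513L disrupts the glutamine that relays flavin changes to the Jα helix and can abolish the response.

Results differ between labs, so run it beside the parent for your full 20 hours. Accept it only if its background-subtracted dark/light ratio is near one and its output resembles the unilluminated parent's.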